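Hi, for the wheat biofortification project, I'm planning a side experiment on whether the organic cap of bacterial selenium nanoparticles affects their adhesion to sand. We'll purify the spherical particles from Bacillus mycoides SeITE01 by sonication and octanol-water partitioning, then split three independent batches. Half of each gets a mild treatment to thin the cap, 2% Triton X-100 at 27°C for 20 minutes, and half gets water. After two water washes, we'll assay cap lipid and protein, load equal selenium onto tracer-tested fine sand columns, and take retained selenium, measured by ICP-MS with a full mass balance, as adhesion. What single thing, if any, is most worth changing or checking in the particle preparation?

The comparison requires the two halves to differ in their caps while otherwise travelling through sand alike. Sonication and octanol partitioning may remove some cap or leave cell debris, but both precede the split and affect the halves equally. Triton may strip less than intended, which the lipid and protein assays will reveal. Selenium lost during washing is compensated by loading equal amounts.

Detergent carryover could alter attachment. However, assuming each wash leaves about 2% of the liquid, two washes reduce free Triton to roughly 0.001%, well below its critical micelle concentration. Some may stay adsorbed, so the result will describe a detergent-treated surface, but it would still concern surface adhesion.

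The more serious change follows from the cap's role in keeping the particles apart. Once it is thinned and the detergent is washed away, the particles may stick to each other, especially if the washes pack them into pellets. Findings vary between labs, and some show no significant size change after detergent treatment. The treated half could then enter the column as clumps while the control remains dispersed. Clumps a few micrometres across settle faster, meet grains at different rates and can lodge at grain contacts in fine sand. ICP-MS would count all of this as retained selenium, and the mass balance would still close. A dissolved tracer would not reveal it, nor would the cap assays. Greater retention could therefore appear in all three batches with no change in affinity for sand.

The main risk is that aggregation and physical trapping will be read as adhesion. The most valuable addition is to compare the size distributions of both halves after the final wash, by dynamic light scattering in the actual column solution over the duration of a run. If they match and remain stable, the columns can proceed. If the treated half coarsens, the treatment or washing should be made gentler until the sizes match before loading.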